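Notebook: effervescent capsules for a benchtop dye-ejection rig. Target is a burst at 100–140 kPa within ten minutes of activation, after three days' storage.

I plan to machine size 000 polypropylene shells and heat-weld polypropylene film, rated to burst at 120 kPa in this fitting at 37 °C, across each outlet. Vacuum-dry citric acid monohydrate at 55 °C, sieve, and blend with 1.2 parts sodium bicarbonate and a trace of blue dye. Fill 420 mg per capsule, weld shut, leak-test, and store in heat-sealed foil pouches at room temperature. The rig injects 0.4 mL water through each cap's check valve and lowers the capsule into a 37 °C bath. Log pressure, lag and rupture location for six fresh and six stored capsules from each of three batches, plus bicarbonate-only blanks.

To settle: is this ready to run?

A 420 mg fill contains about 190 mg of citric acid and 230 mg of bicarbonate, or roughly 1.0 and 2.7 millimoles. Since each acid molecule supplies three protons, the mixture is nearly balanced and can release roughly 70 mL of carbon dioxide at bath temperature. A size 000 shell holds around 1.4 mL, leaving roughly 0.8 mL of headspace after powder and water are added. Reaching 120 kPa above ambient therefore needs only a few percent of the available gas.

Some of that capacity could be spent in storage, because moisture starts a reaction that itself produces water. The obvious source is the monohydrate's water of crystallisation, but vacuum drying at 55 °C should remove it before blending. Polypropylene holds almost no water to donate to the powder, and sealed foil excludes room humidity. Comparing fresh and stored capsules would reveal any important deterioration.

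After activation, gas could dissolve, permeate the walls or escape through the fittings. The injected water can dissolve only a fraction of a millilitre at these pressures, and permeation over ten minutes is negligible beside the supply. The welds are leak-tested, and rising pressure should seat the check valve. The shell will not dissolve in the bath, so pressure should bear on the film, whose rating applies to this fitting and temperature.

Injection itself compresses the trapped air, adding roughly 50 kPa if none escapes. That is below the burst rating, and the bicarbonate-only blanks will show its size. The reaction may then burst the film within seconds, possibly before it warms fully, but the target sets no minimum delay, and the logged lag and pressure would show whether this matters. Rupture location will distinguish weld failure from a proper film burst.

The plan is ready to run as written. Confidence is high that gas supply is sufficient and fairly high that it survives storage, while the remaining risk, scatter in burst pressure, is what this trial measures.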